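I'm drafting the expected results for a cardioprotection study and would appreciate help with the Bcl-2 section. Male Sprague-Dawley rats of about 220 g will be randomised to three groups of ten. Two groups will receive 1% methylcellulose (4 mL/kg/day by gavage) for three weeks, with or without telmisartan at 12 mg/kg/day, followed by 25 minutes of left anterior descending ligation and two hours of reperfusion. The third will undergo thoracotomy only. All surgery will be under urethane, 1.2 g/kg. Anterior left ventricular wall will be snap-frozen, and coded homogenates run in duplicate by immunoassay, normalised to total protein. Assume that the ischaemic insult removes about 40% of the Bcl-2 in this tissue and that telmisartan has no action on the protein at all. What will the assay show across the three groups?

The sham group differs from the others in more than ischaemia, since it also misses three weeks of gavage. Any handling or vehicle effect therefore cancels between the ligated groups, but not against sham. However, methylcellulose is essentially unabsorbed, 4 mL/kg is a modest volume, and rats largely habituate to dosing. A resulting shift in cardiac Bcl-2 approaching 40% is implausible. Urethane and thoracotomy are common to all groups.

The denominator also differs, because reperfused myocardium loses cytosolic proteins and gains plasma proteins. These changes partly offset each other, and total protein would have to fall by about 40% to conceal the Bcl-2 loss. After two hours, the net change should be far smaller. Telmisartan could in principle preserve Bcl-2 indirectly by salvaging myocardium, but that would depart from the assumed 40% loss unaffected by the drug.

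The assay should therefore show the highest Bcl-2 per milligram of protein in sham hearts, with both the vehicle and telmisartan groups at roughly 60% of sham and no systematic difference between them. That result would not exclude cardioprotection through other mechanisms.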